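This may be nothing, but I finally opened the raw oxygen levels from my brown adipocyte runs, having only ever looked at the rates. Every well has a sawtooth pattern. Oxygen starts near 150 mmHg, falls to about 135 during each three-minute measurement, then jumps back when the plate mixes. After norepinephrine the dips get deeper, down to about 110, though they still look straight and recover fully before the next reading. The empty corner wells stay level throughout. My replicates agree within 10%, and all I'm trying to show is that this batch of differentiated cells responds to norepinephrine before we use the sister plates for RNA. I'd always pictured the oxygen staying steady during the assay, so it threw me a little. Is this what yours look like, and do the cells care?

Yes, that sawtooth is exactly what a healthy run looks like, and your cells won't mind. For each measurement, the probes lower to trap a few microlitres of medium above the cells, which draw down its oxygen. The probes then lift and mix in fresh medium. Your rates are calculated from those downward slopes, so the deeper dips after norepinephrine are the response you were looking for.

Even 110 mmHg is well above what brown fat sees in the body, and far above the level that limits mitochondrial respiration. You would only need fewer cells or shorter measurements if the dips approached a few tens of mmHg or flattened at the bottom, and longer mixing if oxygen stopped recovering between readings. Your straight slopes, full recovery, level blanks and close replicates show that the settings are fine.

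Going from a 15 to a 40 mmHg drop suggests roughly a two- to threefold stimulation, though you should quote the software's rates, which correct for oxygen leaking back into the chamber. This batch responds to norepinephrine, so go ahead with the sister plates for RNA.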